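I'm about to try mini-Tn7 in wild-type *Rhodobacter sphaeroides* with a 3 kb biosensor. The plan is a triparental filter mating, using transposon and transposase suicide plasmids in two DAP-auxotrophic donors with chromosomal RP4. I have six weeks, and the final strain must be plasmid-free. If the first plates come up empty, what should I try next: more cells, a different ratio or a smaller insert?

Best answer: All three options adjust a procedure on the assumption that it nearly works in your organism. A zero doesn't tell you how far below detection you are, so small adjustments can consume many rounds without giving you any direction.

With this recipient, triparental Tn7 mating can come up empty even with RP4 in both donors. Trimming the biosensor could cost you your six weeks without touching the problem.

Two changes are known to help, although the evidence is modest. One is a fourth strain carrying the conjugal helper pEVS104, preferably a DAP auxotroph. It ought to be unnecessary, but it recovers integrants, and there is no explanation yet. Put it in your very first mating, matching the amount of transposon donor.

The other is a recipient already making TnsABCD from a replicating pBBR1 plasmid, which improves recovery substantially. Start building it today. Grow it under selection, for example 25 µg/mL spectinomycin if that's the marker, and mate in the transposon. About a third of cells lose the plasmid after 24 unselected hours, so patching twenty should give you your plasmid-free strain.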